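Washing marine algae before extraction is meant to leave only the selenium inside them. But selenite clings to their surfaces through a saline rinse and gets reported as intracellular. Adding phosphate removes more of it, probably by competing for binding sites.

Now picture a microscopist mapping tension in a cell's bottom membrane with a fluorescent probe. The outline reads high, probably because the optical slice there catches upper membrane too, so the gradient must be fitted beyond that rim. One problem is chemical and the other optical, but both assign a neighbour's signal to the place under study.

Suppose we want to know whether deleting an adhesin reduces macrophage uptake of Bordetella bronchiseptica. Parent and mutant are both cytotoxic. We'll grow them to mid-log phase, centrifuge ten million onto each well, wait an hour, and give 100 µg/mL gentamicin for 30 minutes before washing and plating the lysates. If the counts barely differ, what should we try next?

Notice that we call everything left after cleaning "internal", so whatever the cleaning misses gets that name too. Bacteria alive on the macrophage surface are our clinging selenite. They raise both counts, and the adhesin may look irrelevant. Unlike the microscopist, we can't crop them out afterwards, because a colony carries no record of its position.

So we kill them properly. For this organism, half an hour can demand about 1 mg/mL, ten times the enteric dose, though that figure rests on one strain background. As few as one bacterium in ten thousand may be recovered from inside, so accept no detectable survivors. Try 0.25 to 2 mg/mL on each full inoculum without cells, wash, plate the lot, and take the lowest reliably sterilising dose. Then repeat the infection without centrifugation, which speeds the damage that admits drug to macrophages.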